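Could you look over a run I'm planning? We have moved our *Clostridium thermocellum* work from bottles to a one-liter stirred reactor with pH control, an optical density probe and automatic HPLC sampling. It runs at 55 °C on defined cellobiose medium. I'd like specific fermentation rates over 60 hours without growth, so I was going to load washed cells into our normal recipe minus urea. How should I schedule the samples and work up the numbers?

This organism needs nitrogen to sustain fermentation as well as growth, possibly because ammonium activates its pyruvate-forming enzymes. Without urea, expect a stall after about a day with perhaps half the sugar remaining. Controlling pH won't supply what is missing.

Put the urea back and limit sulfur. Leave out sodium sulfate, swap other bulk sulfates for chlorides, and use 0.01 g/L cysteine. Avoid sulfide as a reductant and sulfuric acid as a titrant, and deoxygenate thoroughly.

Load anaerobically washed cells at OD600 0.6 to 0.7. Start your clock when the probe levels off, after approximately one doubling. Run complete-medium and sugar-free controls in bottles alongside.

Sample every few hours for cellobiose, glucose, lactate, acetate and ethanol. Deduct half the moles of glucose released from the moles of cellobiose consumed. Divide that amount per liter by biomass concentration and interval length. Report every interval as a sulfur-limited rate, since one average would hide the steep decline at 55 °C.

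The recipe isn't widely tested, so do a pilot to check that activity lasts, and add more sugar if it runs short.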